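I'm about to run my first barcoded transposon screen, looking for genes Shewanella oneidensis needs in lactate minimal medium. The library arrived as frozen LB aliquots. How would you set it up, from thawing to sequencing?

I'd compare lactate with LB, after confirming that the barcodes are mapped to insertions.

1. Thaw a whole aliquot into 50 mL LB with the library's antibiotic, and grow at 30°C to mid-log.
2. Freeze several time-zero pellets, then wash the remainder three times in carbon-free medium.
3. Inoculate triplicate 20 mM lactate and LB cultures at OD600 0.02, keeping several hundred cells per mutant. Shake well to avoid oxygen limitation.
4. Harvest after five to six doublings. Pilot with wild type to confirm that yield.
5. Extract DNA, amplify barcodes from about 200 ng for 25 cycles, and sequence several million reads per sample.
6. Calculate gene fitness against time zero and look for lactate-specific losses. Amino acid auxotrophs should drop out. Cofactor synthesis mutants may keep growing on reserves from LB despite washing, so passage for another five to six doublings if those genes matter to you.

Adding N-acetylglucosamine cultures helps separate lactate utilisation from general biosynthesis.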